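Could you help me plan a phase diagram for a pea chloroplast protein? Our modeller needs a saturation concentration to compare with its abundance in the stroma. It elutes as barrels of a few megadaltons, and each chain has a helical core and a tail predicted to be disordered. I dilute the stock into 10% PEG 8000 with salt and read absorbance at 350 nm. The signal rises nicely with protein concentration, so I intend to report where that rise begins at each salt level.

Your protein enters the assay as barrels, where those tails may be folded and tied up. PEG can clump intact barrels, and clumps scatter light just as droplets do, so you could be handing your modeller an aggregation threshold. Free the subunits before mapping anything.

1. Run a urea series, measuring size by light scattering and structure by circular dichroism. Take the lowest concentration that removes the barrels and spares the core, allowing for some helicity lost through disassembly. Abandon urea if the core unfolds first.

2. Put the protein into urea before it sees PEG or salt, and maintain the chosen level afterwards. For a 3 M target, mix equal volumes of 64 µM protein in 4 M urea and a solution of 2 M urea, 200 mM NaCl and 20% PEG 8000. Buffer both with 20 mM HEPES, pH 7.6. These amounts derive from a single protein, so let your titration overrule them.

3. Working at room temperature, read turbidity at five minutes and examine by differential interference contrast at fifteen. Score droplets from the images.

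4. Include protein with buffer only, with urea only, and with PEG and salt only.

5. Disrupt an assembly contact by mutation and confirm that barrels no longer form. If this variant gives droplets without urea, disassembly is the likely explanation. If condensation turns out to require assembly, this plan does not apply.

6. Build the protein-by-salt grid with that variant, trying roughly 1 to 50 µM and 0 to 500 mM NaCl. Urea weakens condensation, so a boundary measured in it probably sits too high.

7. Assess fluidity by fusion or photobleaching, because round bodies can be partly gelled.

Give your modeller the threshold for free subunits in PEG. Total stromal abundance also counts protein held in barrels, so exceeding that threshold would not prove condensation in chloroplasts.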